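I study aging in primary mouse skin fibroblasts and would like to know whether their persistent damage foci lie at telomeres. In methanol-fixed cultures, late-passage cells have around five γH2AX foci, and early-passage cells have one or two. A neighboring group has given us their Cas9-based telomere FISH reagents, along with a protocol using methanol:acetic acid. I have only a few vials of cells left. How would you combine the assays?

Complete the whole γH2AX stain, including the secondary, before your fibroblasts touch acetic acid. Starting with the borrowed fixative would extract histones and could erase a signal as modest as yours. Antibody labeling already in place generally survives, with no crosslinker needed.

Use prechilled 100% methanol (5 minutes, −20°C), a PBS wash and a 1% BSA block. Follow with primary (overnight, 4°C) and Alexa Fluor 488 secondary (one hour, room temperature). Next, refix in fresh, cold 1:1 methanol:acetic acid (20 minutes, −20°C) and wash three times with PBS. Finish with nickase binding, helicase unwinding and hybridization at 37°C.

Primary cells are untested, and experience elsewhere is mixed, so spend one vial on a pilot. Across untreated and etoposide-treated cells, compare methanol alone with acid applied before or after staining. Proceed if the last reproduces the methanol counts, particularly at low damage, and still does after FISH.

Expect similar numbers of foci, possibly with poorer contrast and lower apparent colocalization. Process both passages identically and derive thresholds from those processed cells.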